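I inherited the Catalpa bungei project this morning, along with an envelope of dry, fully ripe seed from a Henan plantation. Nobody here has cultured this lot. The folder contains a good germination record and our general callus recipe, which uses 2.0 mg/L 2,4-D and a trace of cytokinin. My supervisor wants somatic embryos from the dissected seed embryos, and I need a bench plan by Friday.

The first medium is my biggest decision. With mature embryos of this species, our general recipe is likely to give brown callus that dies after transfer. I need cytokinin to dominate, and I must keep the compact green tissue I would normally discard, because embryogenic callus arises from it later.

First, I will prepare full-strength MS with 1.5 mg/L benzyladenine (BA), 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, adjusted to pH 5.6–5.8. Support for this recipe is limited to one genotype, so I will also pour versions with 1.0 and 2.0 mg/L BA, allowing three replicates of about 27 explants each.

Second, I will sterilize the seed and incubate intact embryos at 25°C in the dark. As the cotyledons, hypocotyl and plumule emerge, I will culture them separately on the same medium.

Third, I will record green, yellow and brown callus separately at 20 days, since a total would give credit for dying tissue. About half should give green callus. If two media are close, I will take the one with less browning. Subcultures fall every three weeks.

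Fourth, the green, compact pieces will go onto DKW containing 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, with 16 hours of light at about 50 µmol/m²/s. Nearly half may turn yellow-green, though far fewer will if I skimp on NAA.

Fifth, those pieces will move to 1.5-strength MS containing 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Ordinary MS should do about as well, but staying on DKW is likely to stall them. I will look for embryogenic tissue after 20 days.

Finally, I will check that it really forms embryos. Multiplying a half by a half by about a sixth, I should warn my supervisor to expect only around four embryogenic calli per hundred explants.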